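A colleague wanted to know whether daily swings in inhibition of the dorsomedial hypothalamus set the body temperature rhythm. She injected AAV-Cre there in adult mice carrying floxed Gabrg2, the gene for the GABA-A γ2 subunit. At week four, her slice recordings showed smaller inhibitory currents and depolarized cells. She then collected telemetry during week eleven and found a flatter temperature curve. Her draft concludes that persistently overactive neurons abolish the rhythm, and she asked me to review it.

Slice recordings sample only living cells, and only on the day they are made. Adult neurons that look cleanly disinhibited four weeks after γ2 deletion can be dying by weeks eight to twelve. Her telemetry falls in that window, so she may have measured a lesion. I recommended the following work, with the second and fourth steps taking priority.

1. Write down what cell loss would predict. Damage to this region can itself weaken daily rhythms, so a flat curve fits dead neurons as well as unresponsive ones.

2. Reserve mice for histology at about four, eight and twelve weeks. Stain for cleaved caspase-3, an apoptosis marker, and count neurons with a stain independent of the viral reporter. Include Cre-injected wild-type mice to detect vector toxicity.

3. Record temperature from before injection onward, and compare the onset of flattening with the onset of degeneration. Once neurons die, the phenotype cannot be assigned specifically to altered signaling.

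4. Test the rhythm by replacing the gene. Combine the floxed allele with a Rosa26 lox-stop-lox γ2 copy and inject Cre in adulthood. This exchanges native expression for constant expression while retaining inhibition. A swap during development may be masked by compensation.

5. Confirm that γ2 protein is near normal and constant across four times of day, that inhibitory currents persist without a day–night difference, and that cells survive to the endpoint.

6. To separate responsiveness from mean activity, clamp separate groups low with Kir2.1 and high with NaChBac. Check survival in each, and compare c-Fos before and after a stimulus that normally recruits these cells. A defect shared by both clamps points to lost responsiveness.

The evidence for degeneration is largely qualitative and comes from the mouse paraventricular hypothalamus. Chronic excitation does not always kill, so her own histology must settle the matter for this nucleus.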